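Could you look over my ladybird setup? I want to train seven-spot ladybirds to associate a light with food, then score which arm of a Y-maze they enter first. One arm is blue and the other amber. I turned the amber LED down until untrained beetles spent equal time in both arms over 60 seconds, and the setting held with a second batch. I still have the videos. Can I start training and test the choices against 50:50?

Set the lamps using first entries, since that is what you will score. Time in an arm combines entering with staying. If amber holds beetles longer, equalising time tends to dim it until most enter blue first. That bias will repeat reliably and could pass for learning.

Rescore your videos for first entry, and plot the fraction of beetles in each arm every second. Curves that separate and then cross reveal cancelling biases. Also show each lamp alone and count how many entrants leave. Unequal leaving fractions warn that time and choice will disagree. I cannot tell you beforehand whether they will in ladybirds.

Next, test several intensity ratios at your final trial length. Fit the fraction entering amber first against log ratio and take the ratio giving 0.5. Confirm it with fresh beetles, requiring the confidence interval to lie inside a preset margin, such as 0.4 to 0.6. Check time separately, because it may now be unequal.

If you keep your present setting, compare trained beetles with the measured choices of controls given identical light exposure.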